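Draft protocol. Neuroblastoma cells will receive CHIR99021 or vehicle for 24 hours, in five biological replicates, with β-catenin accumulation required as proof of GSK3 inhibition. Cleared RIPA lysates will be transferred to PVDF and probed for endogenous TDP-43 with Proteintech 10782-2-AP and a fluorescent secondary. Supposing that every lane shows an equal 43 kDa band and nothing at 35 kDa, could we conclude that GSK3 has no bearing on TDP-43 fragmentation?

Comments. Most readers would ask whether the drug worked, but the β-catenin requirement covers that.

My concern is that a signal from one form of the target is being used to vouch for a blank from another. Detectors can respond very unequally to related forms, making something present seem absent. In X-ray scattering, some peptide fibrils lack the standard β-sheet peak, possibly because they pack obliquely, although infrared spectra show the sheets.

Here the bright parent band says nothing about sensitivity to the fragment. If that is invisible in vehicle lanes, no decrease can register, and you could dismiss a drug that can lower it by more than half.

So the conclusion wouldn't follow. This polyclonal can miss the basal fragment even though its immunogen overlaps it. Nobody knows why, and results vary between laboratories, so amend the protocol to include a check.

1. Start with Abcam ab57105 at 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary.
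2. Confirm that the vehicle fragment would remain measurable after falling by more than half.
3. Take short and long exposures, quantifying each band where it is unsaturated.
4. Report the fragment against both the loading control and full-length protein.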